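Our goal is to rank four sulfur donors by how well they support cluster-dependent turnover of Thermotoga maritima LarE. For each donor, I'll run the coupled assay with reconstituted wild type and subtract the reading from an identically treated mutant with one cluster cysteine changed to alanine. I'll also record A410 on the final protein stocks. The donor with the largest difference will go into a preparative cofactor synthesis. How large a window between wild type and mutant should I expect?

Expect a narrow window, around a third of the wild-type signal under the usual assay conditions. A reconstituted LarE single variant keeps about two-thirds of that signal, and its A410 is close to wild type. The exact gap may vary with donor, but you would be subtracting real enzyme activity as though it were background, which could put the wrong donor first.

Settle the control before you screen.

1. Start making the triple cysteine-to-alanine variant now, together with the three pairwise doubles. The triple has almost no activity and is your candidate baseline. The doubles have greatly reduced activity and let you confirm a progressive loss.

2. Purify these alongside wild type and your single variant. Match their time in air, because wild type also loses absorbance, and measure A410/A280 immediately at 100 μM protein. After aerobic purification, expect about half the wild-type ratio from the single and almost no cluster peak from the triple.

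3. Verify that the triple folds, for instance by comparing its circular dichroism spectrum with that of wild type.

4. Give every protein the same anoxic incubation with DTT, excess iron and one common sulfur source, then desalt and rescan. Include the triple, which tells you how much A410 appears without the three cysteines.

5. Keep the stocks anoxic and assay the variants against a no-enzyme blank and a wild-type dilution series. Confirm that the reconstituted triple sits near the blank.

6. For each donor, run the triple, the blank and the wild-type dilutions. The coupled assay is nonlinear in enzyme amount, so raw signal differences need not be proportional to turnover. Compare how much wild type each donor needs to reach the same signal clearly above its controls.

Take forward the donor that reaches that signal with the least wild-type enzyme while the triple stays near background.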